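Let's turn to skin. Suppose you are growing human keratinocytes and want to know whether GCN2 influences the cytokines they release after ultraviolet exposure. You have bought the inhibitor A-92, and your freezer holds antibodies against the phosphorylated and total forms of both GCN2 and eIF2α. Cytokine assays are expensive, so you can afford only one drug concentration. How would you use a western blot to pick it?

Run twofold dilutions with and without ultraviolet light, and measure phospho-Ser51 over total eIF2α. Take the lowest concentration that prevents the light-induced increase without lifting that ratio in unexposed cells.

Why not watch GCN2 itself? Its Thr899 autophosphorylation can carry on after eIF2α phosphorylation has been blocked. Chase that band and you may discard a working inhibitor, or add so much that the drug stresses your cells. Not every laboratory sees this separation, so test whether GCN2 knockdown in your keratinocytes matches the effect of your chosen dose.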